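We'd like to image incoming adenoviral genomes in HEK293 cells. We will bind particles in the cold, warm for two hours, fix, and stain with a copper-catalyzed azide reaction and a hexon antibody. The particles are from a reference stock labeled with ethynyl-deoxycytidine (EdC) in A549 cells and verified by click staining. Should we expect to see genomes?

Whenever a metabolic label is used with a new cell line, I ask which cells have to incorporate it. Some lines make little use of a given analog, probably because their kinases activate it poorly, and DNA copied in them stays dark. That happens with EdC and adenovirus in HEK293 and HER911, where labeling new genomes takes 5-vinyl-2′-deoxyuridine and an intercalating acridine orange–tetrazine, ordinary tetrazines being ineffective.

Your HEK293 cells, however, have nothing to incorporate. The EdC is already covalently part of the incoming DNA, and detection after fixation needs no cellular enzyme.

Expect small click-positive dots where genomes have become accessible through uncoating, with DNA inside intact capsids largely unstained. Go ahead with your EdC stock and standard azide reaction, using the usual uninfected coverslip for background.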